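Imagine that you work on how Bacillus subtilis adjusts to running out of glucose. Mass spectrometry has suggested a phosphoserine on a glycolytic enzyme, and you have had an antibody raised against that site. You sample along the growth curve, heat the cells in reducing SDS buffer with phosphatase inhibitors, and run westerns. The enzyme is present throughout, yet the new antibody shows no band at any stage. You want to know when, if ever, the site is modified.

So far, you know only that the site is undetectable after this preparation. Cooking cells in SDS can silence a phospho-specific blot even with inhibitors, and the total band gives you no warning. More time points or a pull-down could simply repeat the failure.

Instead, take one flask and freeze two pellets. Give one the original treatment. Break the other with fine glass beads in cold, buffered 1% Triton containing 50 mM fluoride, 5 mM EDTA, and protease inhibitors, icing between bursts. Add sample buffer and divide it, leaving one tube unheated while the other spends five minutes at 95°C. Run equal protein in three lanes and compare phosphorylated with total signal.

Does the band appear only with beads? Then preparation caused your blank. Does heating remove it again? Then leave heating out. Make sure it also disappears in a mutant lacking that serine.

We have little evidence about how widespread this is, and most phosphoserines withstand a short boil. Let those three lanes choose the extraction for your site.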